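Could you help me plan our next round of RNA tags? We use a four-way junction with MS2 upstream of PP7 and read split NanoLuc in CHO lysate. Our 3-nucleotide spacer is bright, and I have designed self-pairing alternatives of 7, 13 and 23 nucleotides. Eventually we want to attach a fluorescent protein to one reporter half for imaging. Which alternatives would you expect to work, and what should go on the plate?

I expect 7 and 23 to give light and 13 to be the weakest. Here is how I would proceed.

Begin by folding every tag in full and counting base pairs gained over your bright one. You are adding 4, 10 and 20 nucleotides, which should make about 2, 5 and 10 pairs because each insert forms both sides of its helix. This count matters most. Treating nucleotides as helical steps would place 13 at 330 degrees and make it look like your best design.

Each pair contributes roughly 33 degrees and 0.28 nm:

| Spacer | Rotation | Extension | Prediction |
|---|---|---|---|
| 7 | 66 degrees | 0.6 nm | Probably usable |
| 13 | 165 degrees | 1.4 nm | Near background |
| 23 | 330 degrees | 2.8 nm | Partial recovery |

Judge rotation before extension. Halves held on opposite faces may fail to assemble at all, while aligned halves farther apart still assemble, though less well.

Next, fill in the odd lengths from 3 to 25 to find where your junction actually dips and recovers. A rebound distinguishes orientation from simple distance. Do this even if the predictions look convincing, because they rest on luminescence and modeling in a single scaffold family and do not apply to unpaired spacers. Examine dark tags for misfolding.

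Build the reverse hairpin order too, since it may behave very differently. Leave stems and linkers until afterward. Longer linkers may give a modest gain, but I would not count on them to rescue 13. When you attach the fluorescent protein, screen around the winning length again, as the extra bulk may favor a slightly longer spacer.

On the plate, use low-affinity SmBiT and normalize to reporter without RNA. Include each hairpin alone and a binding-defective mutant as dark controls, plus a flexible tag for comparison. Run an RNA dilution series and compare designs at equal amounts, since too much RNA puts the halves on different transcripts.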